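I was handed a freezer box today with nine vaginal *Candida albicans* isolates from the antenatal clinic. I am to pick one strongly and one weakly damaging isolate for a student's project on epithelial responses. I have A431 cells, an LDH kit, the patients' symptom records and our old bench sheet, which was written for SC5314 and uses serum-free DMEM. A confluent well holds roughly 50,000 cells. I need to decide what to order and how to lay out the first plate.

I must move the infection into serum-free, phenol red-free RPMI-1640. Our sheet works because SC5314 forms hyphae even in DMEM. Most vaginal isolates do so poorly, and I could end up choosing my pair from noise. Adding serum would only bring background LDH and hyphal clumps.

I will grow the monolayers in RPMI with 10% serum, then withdraw serum overnight. Each well gets 100 µL of fresh infection medium and 100 µL of yeasts at 5 × 10³/mL in that same medium. That makes 500 yeasts, or one per 100 cells. After 24 hours at 37°C in 5% CO₂, I will spin gently and assay the supernatant. My score is 100 × (isolate − uninfected)/(SC5314 − uninfected), using controls from that plate.

Scores around 10–30% would be ordinary. This dose is workable but not known to be optimal, so my first plate will check for hyphae, healthy uninfected cells and signal above background. I will choose the pair from independent repeats, because symptoms do not reliably predict damage.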